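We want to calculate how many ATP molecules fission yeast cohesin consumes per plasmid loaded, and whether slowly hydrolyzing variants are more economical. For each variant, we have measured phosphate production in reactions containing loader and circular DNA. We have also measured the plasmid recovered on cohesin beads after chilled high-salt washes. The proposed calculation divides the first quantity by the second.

Cold recovery includes a cohesin–loader intermediate that encircles DNA before hydrolysis. Thus C = L + I + B, where L is completed loading, I is intermediate and B is background. Linearization releases both L and I, so it cannot separate them.

Incubating washed beads for 60 minutes at 32°C in nucleotide-free 500–750 mM NaCl removes I and largely preserves L. Warm recovery is therefore W ≈ L + B.

Divide phosphate by W − B, using whole-reaction molar amounts and a warmed no-nucleotide control for B. Using C makes stalled variants look falsely economical. Confirm each variant's plateau with a time course.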